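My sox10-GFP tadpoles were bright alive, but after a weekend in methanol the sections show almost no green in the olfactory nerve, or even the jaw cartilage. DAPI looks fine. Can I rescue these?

Yes, very likely, by staining with an anti-GFP antibody. Methanol denatures GFP and kills its fluorescence, but the protein usually stays in place and antibodies still recognize it. Losing the signal in the cartilage too, with normal DAPI, fits that well. Rehydration alone rarely brings back enough to use.

Rehydrate any tissue still in methanol through 75, 50 and 25% methanol in PBS, about 10 minutes each. Wash the sections in PBS with 0.2% Triton and block for an hour in 5% goat serum. Incubate in a chicken or rabbit polyclonal anti-GFP at about 1:500 overnight at 4°C, wash three times, and add secondary at 1:500 for two hours at room temperature. For thick vibratome slices, allow two days in primary and a night in secondary. I'd use a far-red secondary such as Alexa Fluor 647, because fixed tadpole tissue autofluoresces in green.

Try a few spare sections first, including one without primary, and use the jaw cartilage as your positive control. If cartilage and nerve both come back, stain the rest. If the cartilage is bright but the nerve stays dark, the rescue has worked, and the reporter may simply label few cells there. Check the nerve at high magnification in a live sibling before concluding anything about its glia.

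If even the cartilage stays dark, try 10 mM citrate at pH 6 for 10 minutes at about 95°C on slide-mounted sections, or a different polyclonal. Retrieval mainly helps if the animals were fixed in aldehyde first. If they went straight into methanol, some soluble GFP may have washed out, and fresh animals are the better use of your time.

For the next batch, fix in 4% PFA for two hours at room temperature or overnight at 4°C, then store in PBS with 0.02% azide in the dark at 4°C. Use methanol-free formaldehyde, since ordinary formalin stock contains methanol as a stabilizer.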